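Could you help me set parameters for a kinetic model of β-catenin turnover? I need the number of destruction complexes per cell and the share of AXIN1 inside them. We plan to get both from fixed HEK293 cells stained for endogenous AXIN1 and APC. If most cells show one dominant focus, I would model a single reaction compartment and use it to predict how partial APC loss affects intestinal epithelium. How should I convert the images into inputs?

First establish what the focus is, because every prediction will inherit that choice. HEK293 cells make adenoviral E1B-55k, which concentrates AXIN1, APC, DVL2 and tankyrase in a large perinuclear body, typically one per cell. Whether that body degrades β-catenin is unsettled, so its volume cannot simply become your reaction volume.

Not every lab sees the same pattern. Add an E1B-55k co-stain and count foci and overlap in around 100 of your cells. Next, extract both parameters from cultures fixed 72 hours after receiving 40 nM E1B-55k or control siRNA, with fresh medium at 24 hours and an immunoblot to verify depletion. Extract them from an unrelated epithelial line lacking E1B-55k as well. Keep perinuclear foci in that analysis, since location alone doesn't make them artificial.

Don't calibrate normal signaling on the depleted cells. Their Wnt3A reporter induction falls by about half, and E1B-55k may influence signaling independently of the bodies.

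Expect the dominant foci to contain E1B-55k and largely disperse without it. Then drop the single-compartment assumption and take both inputs from the unrelated line.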